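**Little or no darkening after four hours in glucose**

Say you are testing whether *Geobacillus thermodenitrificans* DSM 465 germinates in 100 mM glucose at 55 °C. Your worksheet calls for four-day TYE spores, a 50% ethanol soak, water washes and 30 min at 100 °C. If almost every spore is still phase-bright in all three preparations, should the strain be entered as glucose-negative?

**Cause:** That preparation gives a false negative. The ethanol soak itself activates this strain's spores, and following it with heat essentially abolishes their glucose response. Either treatment alone gives comparable, though not always complete, germination.

**Action:** Set aside the heated tubes and their scores. Use ethanol-purified stock that was never heated, or prepare more with one water wash, 1 h in 50% ethanol at 25 °C, and four water washes without Tween. Repeat the 4 h glucose incubation with no 100 °C step, and enter that result.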